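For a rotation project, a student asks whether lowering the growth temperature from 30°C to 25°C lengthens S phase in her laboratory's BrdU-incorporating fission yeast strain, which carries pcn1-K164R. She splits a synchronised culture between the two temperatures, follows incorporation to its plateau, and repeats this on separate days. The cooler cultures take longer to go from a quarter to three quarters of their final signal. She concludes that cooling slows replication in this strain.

**1. What would a hasty verdict get wrong?**

It would reject her conclusion on seeing K164R and demand ligase deletions. Both flasks contain the same allele, so genotype cannot account for the difference between them.

**2. When would that objection be justified?**

It applies when a difference between K164R and wild type is credited to missing PCNA modification. The substitution apparently compromises the clamp itself. Cells lacking the ubiquitin ligase Rad18 do not share its bulk slowdown, and cells lacking Rad18 or the SUMO ligase Pli1 do not share its loss of bound Polε. Absent ubiquitylation shows up more quietly in rad18Δ, as lagging late regions, less PCNA on DNA and more single-stranded gaps. Evidence across labs is mixed, so anyone making such a claim should test those deletions alongside the allele.

**3. How should she finish?**

She should proceed normally. For each day, she subtracts the quarter-to-three-quarters interval at 30°C from that at 25°C, then reports the mean difference and its confidence interval for this strain.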